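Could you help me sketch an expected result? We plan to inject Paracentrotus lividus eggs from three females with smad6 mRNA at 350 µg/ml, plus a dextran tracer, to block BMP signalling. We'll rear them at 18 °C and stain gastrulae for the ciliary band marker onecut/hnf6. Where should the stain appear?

Your sketch depends on one inhibitor, at one dose, doing a single job. When a blocker also disturbs a second process that feeds the same readout, you see both effects and credit them to one target. Endocytosis inhibitors, for example, can reduce how many DNA particles attach to a cell as well as how many enter. Nobody knows why attachment falls, but it makes the block on entry look stronger than it is.

Your second process is Nodal signalling. Ectoderm appears to become ciliary band unless told otherwise. Nodal prevents this ventrally and induces BMP2/4, which prevents it dorsally. Abundant Smad6 suppresses Nodal targets too, probably because the pathways use related Smad proteins. A sketch copied from a BMP knockdown would therefore fall short by the whole ventral territory.

At 350 µg/ml, expect onecut/hnf6 throughout the ectoderm. In this species that happens above about 220 µg/ml, whereas below about 180 the marker spreads only dorsally. If you want the BMP phenotype, inject a series spanning both ranges, since injection volume and mRNA quality could shift the limits. At each dose, stain for dorsal msx, for the Nodal target chordin at swimming blastula, and for onecut/hnf6 at gastrula. Use a dose that removes msx and keeps chordin.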